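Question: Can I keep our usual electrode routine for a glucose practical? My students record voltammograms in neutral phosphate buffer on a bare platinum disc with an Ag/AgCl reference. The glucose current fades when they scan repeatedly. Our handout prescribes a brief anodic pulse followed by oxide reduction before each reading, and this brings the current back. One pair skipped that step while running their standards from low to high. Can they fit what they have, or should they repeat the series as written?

Best answer: A quick fit to those data would understate the response at high concentrations, because the strongest standards were measured on the most fouled surface. The students could easily mistake that curvature for saturation. Have them repeat the series as written.

There is a related sensor for which positive cleaning holds are a poor choice. When platinum serves to generate hydroxide and nickel does the glucose oxidation, gluconate seems to remain on the oxidized nickel, and about a minute at −0.2 V is the preferred starting treatment. Your disc is bare platinum, however. The platinum itself oxidizes glucose and collects the residues, and brief anodic cleaning is well established for removing them.

Before every reading, apply the handout's positive pulse, reduce the resulting oxide to expose the metal again, and start measuring after the same delay. Run the standards in mixed order, include a blank, and repeat one standard at the end. If it agrees with its earlier reading within normal scatter, go ahead and fit the calibration.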